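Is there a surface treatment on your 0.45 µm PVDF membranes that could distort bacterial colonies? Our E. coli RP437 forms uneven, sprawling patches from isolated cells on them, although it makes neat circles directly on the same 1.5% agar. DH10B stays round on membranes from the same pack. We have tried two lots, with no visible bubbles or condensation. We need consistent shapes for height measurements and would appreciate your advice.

The likeliest cause is RP437 swimming in a thin film of liquid on the membrane. Hydrophilic PVDF is generally surface-modified to make it wettable, but your round DH10B colonies and matching results across two lots argue against a defect. RP437 is strongly motile, whereas DH10B swims poorly if at all. A wetted membrane can let daughter cells move apart without any visible moisture, while bare 1.5% agar holds them in place.

To check, look for scattered cells around each founder after four to eight hours, and run a nonmotile RP437 derivative, such as a fliC or motAB deletion, alongside the parent. If it forms round colonies, using that derivative is the most dependable route to consistent heights.

If you need to retain motility, dry the plates open in a flow hood for 20 to 30 minutes, try 2% agar, and seed in the smallest practical volume. Standardise these conditions, because moisture also affects height. It is also worth comparing 0.2 µm track-etched polycarbonate, whose smooth surface gives a better height baseline and keeps cells out of the pores. If you do not need to transfer colonies, you can simply measure them directly on agar.

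Should the nonmotile derivative also sprawl, a surface interaction becomes more plausible. In that case, switch membrane material and send us the product and lot numbers with photographs.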